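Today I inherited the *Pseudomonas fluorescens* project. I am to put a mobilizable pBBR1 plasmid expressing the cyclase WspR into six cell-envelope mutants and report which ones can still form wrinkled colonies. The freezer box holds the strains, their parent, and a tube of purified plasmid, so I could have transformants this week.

My conclusions will rest on smooth colonies, which a damaged plasmid could also produce. Electroporation reportedly rearranged pBBR1 plasmids carrying another cyclase, rup4959, used in *P. putida*, while conjugation did not. That proves nothing about WspR, but mating is a cheap precaution.

I will filter-mate each recipient with an *E. coli* donor and a pRK600 helper, then score at least 50 exconjugants. Wherever I see smoothness, I will compare the recovered plasmid's digest with the original, cure the strain, reintroduce the construct, and rescore. Only persistently smooth mutants will go on to complementation.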